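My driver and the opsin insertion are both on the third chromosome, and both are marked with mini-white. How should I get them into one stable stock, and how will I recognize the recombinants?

Recombine them in females, since males have no crossing over. Check the insertion sites first: if both are in attP2, they can't be recombined, and you'll need the opsin elsewhere, such as VK00005 or attP40.

- Cross driver to opsin and collect virgin daughters carrying both.
- Mate these to w; TM3/TM6B males, keeping everything in a white mutant background.
- Pick 10 to 20 of the darkest-eyed sons, since two mini-whites usually give more pigment. Compare with age-matched heterozygotes of each parent line, and screen more if the sites are close or either is already red.
- Cross each singly to balancer virgins, then intercross offspring carrying the candidate chromosome over TM6B.

Confirm both inserts by PCR or the opsin's fluorescent tag, and keep two or three independent lines.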